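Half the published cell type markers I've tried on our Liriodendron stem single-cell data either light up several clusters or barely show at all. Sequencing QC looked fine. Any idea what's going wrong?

Most likely the markers are transferring poorly. If they come from Arabidopsis or poplar, losing half is unsurprising, because Liriodendron is a magnoliid with its own gene duplications, and the best BLAST hit may be a paralog expressed elsewhere. Run OrthoFinder with those species and a few others, then plot every Liriodendron member of each marker's orthogroup.

Next, many markers were established with reporters or in situs and suit droplet data badly. Transcription factors such as WOX4 can be sparsely detected, while lignin and cellulose genes are shared among cell types. Score sets of 10 to 20 genes per type with UCell or AddModuleScore instead.

Some cells may also be missing. If you used protoplasts, expect few sieve elements or heavily lignified cells, and debarking removes most phloem and much of the cambium. Recovering those populations takes different sampling or, for living lignified cells, nuclei.

Two technical problems can also survive sequencing QC. Gene models lacking 3' UTRs lose counts, which you can fix by extending them about 500 to 1,000 bases, avoiding neighbors, and recounting. Ambient RNA spreads abundant transcripts across clusters, and SoupX or CellBender will reduce it.

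The quickest way to separate these is one dot plot of all the orthologs, grouped by expected cell type. A clean sister gene points to the wrong paralog, a wholly absent set suggests missing cells, and a strong peak with faint signal everywhere suggests ambient RNA. Signal shared by adjacent clusters usually means a developmental gradient or overclustering, so try a lower resolution. Also open five silent markers in IGV and look for reads piling up beyond the annotated end.

If labels remain unclear, work backward from each cluster's top genes, compare their poplar orthologs with the AspWood profiles, and check the important clusters by in situ hybridization or against transcriptomes of microdissected cells. If you debarked, a cluster high in WOX4, PXY and PIN1 could be rays, which can express these cambial markers in poplar. That may not hold in Liriodendron, so check for photosynthesis genes and for in situ signal following rays in tangential sections.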